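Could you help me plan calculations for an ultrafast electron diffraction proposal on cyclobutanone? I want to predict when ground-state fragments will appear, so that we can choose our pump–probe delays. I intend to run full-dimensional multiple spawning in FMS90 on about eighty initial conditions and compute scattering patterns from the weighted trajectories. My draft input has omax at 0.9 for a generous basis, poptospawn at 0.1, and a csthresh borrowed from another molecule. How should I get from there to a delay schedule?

Your predicted fragment signal depends on when population reaches the ground state, so settle the spawning before calculating any scattering.

1. Change omax to 0.6. A value of 0.9 does not guarantee a generous basis. At the spawning point, FMS90 accepts a child only if its overlap with the parent is above omax. After back-propagation, it also requires overlap with existing functions to be below omax. High settings lose useful children at the first gate, and low settings lose them at the second. In a two-dimensional butatriene cation model, 0.9 and 0.1 both delay transfer. Their effect on full-dimensional molecules is not established, but working around 0.4–0.6 is inexpensive protection against predicting fragments too late.

2. Reduce poptospawn to 0.01 or less. This is the population a function needs in order to spawn, and your draft sits at the edge of the range that traps population in that model.

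3. Converge csthresh for cyclobutanone itself. Take a fixed subset of initial conditions and lower this coupling threshold in steps until the populations no longer change. Do not skimp here, because a poor csthresh can move the populations more than omax does.

4. Repeat that same subset with omax at 0.4. Overlay the populations with those at 0.6, and count accepted and rejected spawns. A run can conserve norm and energy while missing important children.

5. If the curves agree, keep 0.6. If they differ, add initial conditions to confirm it, then find which test is rejecting spawns. Try moving omax down if it is the parent test, or up if it is the redundancy test.

6. Run all eighty initial conditions with the chosen settings and compute the time-dependent scattering. Convolve it with your instrument response, and place your most closely spaced delays across the predicted rise of the fragment signal.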